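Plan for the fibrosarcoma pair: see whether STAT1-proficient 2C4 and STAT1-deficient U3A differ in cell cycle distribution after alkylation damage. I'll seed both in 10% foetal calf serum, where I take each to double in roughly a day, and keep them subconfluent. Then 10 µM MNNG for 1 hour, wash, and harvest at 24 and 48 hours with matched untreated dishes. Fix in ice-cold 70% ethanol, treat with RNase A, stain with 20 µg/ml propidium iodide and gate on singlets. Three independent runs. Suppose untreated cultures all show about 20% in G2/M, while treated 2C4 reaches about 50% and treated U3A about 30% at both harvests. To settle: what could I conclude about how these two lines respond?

Propidium iodide reports DNA content, and singlet gating keeps G1 doublets out of the G2/M peak. Could U3A simply cycle more slowly and reach the block later? With similar doubling times, matching untreated profiles and the same gap at 24 and 48 hours, a simple lag is unlikely. Treatment adds about 30 percentage points to G2/M in 2C4 and about 10 in U3A, a difference well beyond ordinary staining and gating variation.

Provided the three runs agree, I can conclude that the lines respond differently: both accumulate in G2/M after MNNG, but the accumulation through 48 hours is markedly greater in STAT1-proficient 2C4 than in STAT1-deficient U3A.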